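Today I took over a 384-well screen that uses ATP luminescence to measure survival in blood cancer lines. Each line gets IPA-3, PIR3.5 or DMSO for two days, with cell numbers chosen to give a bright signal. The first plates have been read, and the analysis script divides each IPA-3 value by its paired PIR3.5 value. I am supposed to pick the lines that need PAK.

Above all, I must check PIR3.5 against DMSO separately for every line, running both compounds at 5, 10 and 20 μM under screening conditions. If the isomer kills, my denominator collapses and IPA-3 could even look protective. HL-60 is the likeliest trouble spot, since PIR3.5 can wipe out most of those cells while IPA-3 leaves most alive. Evidence for this is slim, and ATP is an indirect readout, so I'll confirm losses with propidium iodide.

For affected lines, I'll drop the ratio and show each compound against DMSO. They remain candidates, because a toxic control cannot tell me how IPA-3 works.

Those unequal cell numbers matter too, as sparse wells can load more drug per cell. I'll standardize density and take unstained companion wells to the cytometer after one hour to catch differences between lines. With 405 nm excitation and 450 nm emission, relative concentration is (treated mean − untreated mean) / diameter³.

A hit will count only when another PAK inhibitor or depletion achieves similar suppression and kills too.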